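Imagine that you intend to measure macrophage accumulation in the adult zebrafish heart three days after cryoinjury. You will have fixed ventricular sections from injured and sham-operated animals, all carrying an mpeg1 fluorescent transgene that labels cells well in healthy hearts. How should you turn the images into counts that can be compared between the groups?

Most people would count fluorescent cells. That count equals N × p, with N macrophages present and a fraction p detected. The observed injured-to-sham ratio is thus the true ratio multiplied by p(injured)/p(sham), and healthy hearts reveal nothing about p(injured).

In zebrafish retina shortly after ouabain, an mpeg1 reporter can miss macrophage-like cells despite complete labelling in controls. Hearts may or may not behave likewise, so co-stain for L-plastin and compare the reporter-negative fractions. To remove dependence on p, count all nuclei encircled by L-plastin. Report these as leukocytes, naming macrophages only where morphology or mfap4 supports it.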